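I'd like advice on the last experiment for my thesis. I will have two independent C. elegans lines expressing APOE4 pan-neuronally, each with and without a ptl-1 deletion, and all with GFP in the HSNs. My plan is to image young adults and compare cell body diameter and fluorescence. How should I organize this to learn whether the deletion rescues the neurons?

Change your main measurement to proximal axon path, and wait until adult day 3, because any excess of abnormal paths is slight on day 1. Your planned measurements would pick up the deletion's own effect, a larger, dimmer-looking soma that comes without increased internal hatching.

Add control and deletion-only strains. Start FUdR at mid-to-late L4 for everything you will image, to guard against possible distortion by larvae. Collect 80–100 true side views per genotype and read them blind.

A normal axon reaches the vulva in one ventral segment or two at right angles. Mark it abnormal for an extra bend of about 90°, an atypical run at about 45° or an anterior hook. Apply a chi-squared test, supported by path length.

Separately score blebbing, beading and absent processes or cells, which also track egg-laying failure. Since APOE4 and the deletion each weaken the signal, confirm absences independently. DIC is worth trying first.

Count internal hatching on unsterilized plates. For each line, present morphology as functional rescue only where the genotype rankings agree, including deletion-only.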